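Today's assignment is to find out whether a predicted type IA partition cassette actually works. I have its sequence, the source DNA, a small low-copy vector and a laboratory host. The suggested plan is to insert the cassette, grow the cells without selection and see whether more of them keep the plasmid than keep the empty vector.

Would I believe a negative result from that plan? Probably not. ParB spreads from parS, and on such a small circle the replication and resistance genes are within reach. Silencing them could hide perfectly good partition. Terminators will not help, and a spacer might be too short.

So I want a protein barrier at both ends. I will bracket the complete cassette with single symmetric, high-affinity lac operators, keeping all vector functions outside. But what keeps those sites occupied? Host LacI may be scarce or absent, so lacIq has to go on the plasmid too. Without it, I could do all that cloning and still get a false negative. Lac inducers stay out of the medium.

Once I know the empty vector is lost quickly, I will follow vectors with and without the cassette, each with and without lacIq. I need triplicate cultures, plasmid-bearing fractions from nonselective plates at 0, 20 and 40 generations, and qPCR copy numbers. The approach rests on slim evidence, so those controls will tell me whether it helps here.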